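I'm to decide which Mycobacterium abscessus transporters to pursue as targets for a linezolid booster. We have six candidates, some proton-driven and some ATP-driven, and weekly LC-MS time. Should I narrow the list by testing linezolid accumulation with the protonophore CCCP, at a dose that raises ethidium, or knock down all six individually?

The quick route has me checking an inhibitor on one substrate and trusting it on another. Such a check only shows that the first substrate responds, so silence from the second would be ambiguous. If ethidium rose and linezolid didn't, I might discard every proton-driven target.

In this species, CCCP can give exactly that pattern even though genetics implicates an MmpL transporter, from a proton-driven family. Nobody knows why, and it is no reason to favour ATP-driven pumps.

So I'll deplete all six by inducible CRISPR interference for 18–24 hours, alongside a non-targeting guide, then fix half of each culture in 4% paraformaldehyde for an hour. I'll calculate depleted over undepleted linezolid accumulation separately for live and fixed cells. A rise only in live cells suggests efflux, while a rise in both suggests leakiness. A target goes forward if a guide-resistant copy lowers accumulation again and a similarly expressed inactive mutant doesn't.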